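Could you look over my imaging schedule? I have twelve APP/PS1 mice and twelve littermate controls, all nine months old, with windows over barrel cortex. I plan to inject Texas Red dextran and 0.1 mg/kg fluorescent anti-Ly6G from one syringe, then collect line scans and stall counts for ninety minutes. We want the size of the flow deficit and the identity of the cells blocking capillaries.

Use two syringes, and give the antibody only after you have recorded resting flow. A labelling dose leaves neutrophils in circulation, but it can still raise flow in amyloid mice, probably by loosening their grip on the endothelium. Littermates have few blockages to clear and little to gain. Your schedule could therefore partly repair the deficit before you measure it.

1. Inject dextran alone and collect your line scans. Report the genotype difference from these.
2. Count stalls as stationary shadows in the labelled plasma.
3. Add anti-Ly6G to identify the cells. Stall counts and durations may now be too low, and finding some neutrophils still stuck does not show that none were released.
4. Revisit the same vessels throughout the ninety minutes, with some mice of each genotype receiving vehicle or isotype instead to account for drift.

The low-dose evidence comes from a single amyloid model, and results differ between labs. Check whether it applies to your colony by testing the genotype-by-treatment interaction in the data from step 4.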